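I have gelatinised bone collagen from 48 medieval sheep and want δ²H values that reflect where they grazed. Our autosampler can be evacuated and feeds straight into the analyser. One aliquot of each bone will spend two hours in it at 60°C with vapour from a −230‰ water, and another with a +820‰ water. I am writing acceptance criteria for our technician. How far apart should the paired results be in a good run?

Expect about 60–65‰. Under these online conditions, only about 6% of collagen hydrogen exchanges (roughly 5–10%), and 0.06 × 1050‰ is 63‰. The familiar 17–25% comes mostly from offline methods, possibly inflated by re-adsorbed moisture. Even halved for mild conditions, it would have your technician rejecting good runs.

Accept runs on their standards, treating separations of roughly 50–110‰ as plausible. Correct each bone with its own fraction, f = separation / (1050α), stating your fractionation factor α. Results from other laboratories are mixed, so check this window on your first few pairs.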